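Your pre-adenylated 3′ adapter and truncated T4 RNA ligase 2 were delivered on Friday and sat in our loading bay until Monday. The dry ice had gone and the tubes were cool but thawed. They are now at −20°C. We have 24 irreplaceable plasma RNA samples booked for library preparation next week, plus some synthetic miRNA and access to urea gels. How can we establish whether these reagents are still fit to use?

Run a test ligation on your synthetic miRNA and read it on a urea gel. Both reagents may well have survived, with the ligase the more vulnerable, but request replacements today so that fresh stock can arrive before you commit irreplaceable samples.

For a 10 µl reaction, heat 10 pmol miRNA with 20 pmol adapter at 70°C for two minutes and chill. Add ligase buffer without ATP, 15% PEG 8000, RNase inhibitor and 100 to 200 units of ligase, then incubate at 25°C for one to two hours. Set up duplicates, a no-enzyme control and, if you can borrow them, known good reagents swapped in one at a time. Run these on a 15% urea gel beside miRNA alone and adapter alone, and stain with SYBR Gold.

Most of the miRNA should shift to the combined length, although efficiency depends on sequence, so matching the good reagents is the best criterion. If ligation is poor, suspect lost enzyme activity first, which fresh ligase will rescue. Rescue by fresh adapter instead points to lost adenylation, which may also show as an adapter band running about one nucleotide faster. Replace whichever fails. If neither swap helps, check that your miRNA has a free, unmodified 3′ end, as 2′-O-methylation slows ligation.

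A gel assay can hide partial losses that matter at plasma inputs. If it passes, make two complete libraries from expendable plasma RNA, or 5′-phosphorylated synthetic miRNA diluted to a similar level, plus a water blank. Look for normal yield at your usual cycle number without increased adapter dimer.

If both tests pass, I'd use the reagents, keeping the same lots for all 24 samples. If either is borderline, move the booking, as the RNA will keep at −80°C.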